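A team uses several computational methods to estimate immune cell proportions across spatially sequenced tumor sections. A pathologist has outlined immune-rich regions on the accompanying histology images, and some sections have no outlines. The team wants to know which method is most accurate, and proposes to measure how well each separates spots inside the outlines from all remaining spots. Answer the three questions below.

**1. Why might the best method lose?**

Annotators sometimes overlook entire dense infiltrates, including on sections where they mark nothing. Correct detections there count as errors, while a method sharing the oversight goes unpunished.

**2. What should the team do before scoring?**

It should gather, from all methods, unmarked spots predicted above the section's third quartile plus 1.5 times the interquartile range. These candidates are shuffled with an equal number of random other spots and with some outlined spots. A second pathologist, unaware of groups and predictions, grades each spot's image from 1 (low infiltration) to 3 (high). The random spots show the background level, and the outlined spots show how accepted infiltrates are graded.

**3. How should the grades be interpreted?**

Omissions are indicated when candidates exceed random spots in a one-sided rank-sum test and resemble outlined spots. Background-level grades suggest that the predictions were wrong. If correcting reviewed spots or excluding disputed ones reorders the methods, no winner is established. Infiltrates missed by every method can still escape this review.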